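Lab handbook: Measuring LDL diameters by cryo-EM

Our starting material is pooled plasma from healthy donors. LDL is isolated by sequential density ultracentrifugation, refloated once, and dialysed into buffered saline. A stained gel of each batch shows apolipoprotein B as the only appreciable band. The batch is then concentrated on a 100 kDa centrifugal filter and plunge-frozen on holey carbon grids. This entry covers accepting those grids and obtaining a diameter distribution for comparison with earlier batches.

The LDL has been purified by flotation before it reaches the filter, as the gel confirms. When whole plasma goes onto a 100 kDa filter, immunoglobulins, fibrinogen and some albumin remain even after washing. They overlap LDL in the image, so it can only be called putative. Our batches lack that protein, and ordinary picking and sizing are appropriate.

1. Freeze the concentrate without further cleanup. A 35 nm size exclusion column is useful for clearing plasma background around VLDL and vesicles, but here it would deplete the particles we want.

2. Find thin vitreous ice, because everything along the beam path contributes to the image.

3. Record pilot movies on the direct detector and align the frames to reduce motion blur. Start at 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å². An LDL particle will span roughly 40 pixels, and any stray vesicle should show its bilayer.

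4. Accept grids that show distinct, filled particles of about 18–25 nm. Clear LDL is a fair requirement for purified material. If it is missing, check the concentration, ice and focus.

5. Choose the number of images from the pilot counts. For example, divide the number of particles you need by the mean number of usable particles per image.

6. Pick isolated particles within the holes, excluding carbon edges and ice contamination. Multiply each diameter in pixels by the calibrated pixel size. Record both axes for particles that are not round, since forcing a circle would misrepresent them.

7. Check automated picks against manually annotated images from the same batch, because detector performance can change between preparations.

8. Report the distribution as LDL diameters, with the particle count and imaging settings. Do not convert counts into plasma concentrations, because isolation and adhesion to carbon alter how many particles appear in the holes.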